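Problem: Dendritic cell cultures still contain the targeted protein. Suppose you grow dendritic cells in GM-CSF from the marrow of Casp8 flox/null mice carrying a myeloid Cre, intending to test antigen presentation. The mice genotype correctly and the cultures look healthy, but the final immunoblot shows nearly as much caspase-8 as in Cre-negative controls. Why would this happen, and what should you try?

A similar failure is known in mouse macrophages grown from flox/null marrow in L929 medium. Its cause is unsettled. Needing only one excision may kill progenitors early and favor cells that escape deletion, but the medium or construct could be responsible. In dendritic cells, treat such selection as a possibility, alongside weak Cre activity.

For macrophages, flox/flox marrow with myeloid Cre can give deficient cells in 100 ng/mL M-CSF without necroptosis rescue. That is not a proven fix, and results differ between labs.

Keep your dendritic cell medium and pilot flox/flox marrow from about three mice with Cre and three without. In the final cells, measure viable yield, residual floxed allele, caspase-8 protein and LDH before and after stimulation. Confine necrostatin-1 to parallel wells, since it suppresses some macrophage cytokine responses and might do so here.

Don't use the present cells as knockouts or rebreed the colony on a guess. If the pilot gives poor yield or heavy death, try a Ripk3- or Mlkl-deficient background with matched controls. Proceed without rescue only if deletion and yield are good and death is modest.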